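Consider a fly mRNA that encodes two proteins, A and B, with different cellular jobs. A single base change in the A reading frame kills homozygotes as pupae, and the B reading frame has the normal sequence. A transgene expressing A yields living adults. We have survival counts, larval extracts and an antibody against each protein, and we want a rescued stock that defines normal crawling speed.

Protein output depends on message abundance multiplied by translation rate. The mutation can lower either for B, leaving a fraction f of normal. Estimate it from replicated larval westerns:

f = (B/loading control in mutants) ÷ (B/loading control in wild type).

Supplying A alone does not repair that message, so B stays at f. If survival requires a fraction s and normal crawling requires c, then s < f < c gives living but slow animals. Therefore, unless f is demonstrably near 1, rescue with both coding sequences intact, then check B and crawling against matched wild type.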